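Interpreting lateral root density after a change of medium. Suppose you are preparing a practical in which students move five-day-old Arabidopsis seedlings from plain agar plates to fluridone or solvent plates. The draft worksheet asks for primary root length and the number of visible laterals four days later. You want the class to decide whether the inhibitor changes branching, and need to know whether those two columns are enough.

The standard calculation divides all laterals by primary root length and then checks the raw total, but both figures blend tissue made before treatment with tissue made during it. In young Arabidopsis moved to fluridone, emerged laterals can become more numerous on the first and scarcer on the second. Students may see higher density, a shorter root and a similar total, and dismiss a real increase. Restricting them to new growth would also conceal it.

To prevent this, have them mark each tip's position on the plate at transfer, including on solvent plates. On day four they should count laterals and measure root length above the mark, then repeat below it. Each segment is compared with the matching control segment. Extra laterals above the mark are a true gain in number, whereas fewer below it may be partly due to slower elongation.

The pattern is known for Columbia on half-strength MS with 1% sucrose in constant light, so don't promise it under other classroom conditions. Replace the worksheet's two columns with four, a count and a length for each segment.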